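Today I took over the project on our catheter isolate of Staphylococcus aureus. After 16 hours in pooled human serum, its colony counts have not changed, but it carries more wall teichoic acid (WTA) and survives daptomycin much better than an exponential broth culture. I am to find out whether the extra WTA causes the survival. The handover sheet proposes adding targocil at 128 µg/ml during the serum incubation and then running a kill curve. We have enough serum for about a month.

The kill curve only answers the question if the extra WTA never appears. Targocil inhibits export through TarG, which sounds sufficient, but in serum it can leave D-alanylated WTA above broth levels even at this dose. Nobody knows why. I could get an unchanged curve simply because the polymer was still there.

So I will build the experiment around inhibitors of the first enzyme, TarO, which can prevent the rise. One culture gets tarocin A1 at 64 µg/ml and another gets tunicamycin at 128 µg/ml, for the whole incubation. I need them to agree because tunicamycin can also inhibit peptidoglycan synthesis. Targocil can stay as a comparison, in which I expect elevated WTA.

Each run needs broth-grown and serum-only controls and a single serum batch. I will plate for viable counts to confirm that the doses are sublethal. Lack of growth tells me nothing about drug activity, since the untreated cells do not grow either.

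The essential part is measuring the polymer. I will extract WTA from equal cell numbers, quantify it on native polyacrylamide gels stained with alcian blue, and assay D-alanine enzymatically in the same extracts. For each readout I will calculate (inhibitor − broth)/(serum − broth). A value near zero means the rise was blocked. Otherwise I change the dose or drug before interpreting survival. These doses rest on one strain background and one incubation time, so our isolate needs this check.

Then I will challenge every group with daptomycin in serum, including the broth-grown cells, to match protein binding. If tolerance persists under both verified blocks, the increase is dispensable, although pre-existing WTA might still matter. A dltD deletion would ask a different question, and it can reduce peptidoglycan accumulation too. Before crediting WTA with any effect, I will measure peptidoglycan by dry weight.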